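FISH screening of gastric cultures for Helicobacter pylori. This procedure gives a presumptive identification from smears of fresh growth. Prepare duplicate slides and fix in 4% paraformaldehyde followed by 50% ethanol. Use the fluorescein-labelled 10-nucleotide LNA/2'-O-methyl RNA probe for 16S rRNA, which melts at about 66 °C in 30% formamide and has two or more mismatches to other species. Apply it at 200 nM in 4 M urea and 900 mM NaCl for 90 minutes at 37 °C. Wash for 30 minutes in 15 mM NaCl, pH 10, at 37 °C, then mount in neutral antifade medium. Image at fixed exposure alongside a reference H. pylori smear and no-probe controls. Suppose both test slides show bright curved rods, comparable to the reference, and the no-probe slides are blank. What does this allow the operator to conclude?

The reference smear shows that a perfectly matched target stains, and the no-probe slides exclude autofluorescence. Neither shows how a related organism would behave, so the main question is whether a mismatched duplex could survive at 37 °C, nearly 30 °C below the quoted melting temperature.

That gap overstates how permissive the procedure is. The 4 M urea supplies denaturing power broadly similar to that of the formamide in the melting measurement. The wash then cuts sodium chloride sixtyfold, to 15 mM, and pH 10 further weakens pairing by partly deprotonating guanine and uracil. Moreover, two mismatches disrupt a fifth of a 10-mer, and short LNA probes are particularly sensitive to them, with a rough combined penalty of 20 °C or more. Some mismatched binding could occur during hybridization, but a false positive would require most of it to survive 30 minutes in that wash. This is unlikely.

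The test culture may also differ from the reference in ribosome content or permeability, and those differences would not cancel at fixed exposure. However, both are fixed bacterial smears, and the test cells are freshly grown. A severalfold difference could alter brightness, but would hardly raise a small mismatched residue to the level of a bright, fully matched signal. Neutral mounting also restores comparable conditions for the pH-sensitive fluorescein after the alkaline wash.

The operator can therefore report the culture as presumptively positive for H. pylori. Bright curved rods on both slides, with this reference and these blanks, meet the purpose of the screen. Urease, catalase and oxidase tests or species-specific PCR can follow if a definitive identification is required.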